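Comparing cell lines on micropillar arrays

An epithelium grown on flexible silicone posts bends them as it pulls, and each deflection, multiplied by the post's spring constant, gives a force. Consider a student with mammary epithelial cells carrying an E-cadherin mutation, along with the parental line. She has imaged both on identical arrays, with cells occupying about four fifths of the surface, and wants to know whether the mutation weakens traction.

Her comparison describes that coverage only. Control traction can fall to nearly a third as a sheet closes, so an unchanging mutant may look weaker before closure and stronger after it. This behaviour is not established for every line and must be tested. Grow both lines to 80% and to complete closure in parallel, adjusting seeding to equalize culture time. In at least three independent experiments, calculate ln(mutant/parental) from root mean square post force at each coverage. Estimate the difference between these log ratios with a confidence interval, and plot absolute forces to identify which line changes.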